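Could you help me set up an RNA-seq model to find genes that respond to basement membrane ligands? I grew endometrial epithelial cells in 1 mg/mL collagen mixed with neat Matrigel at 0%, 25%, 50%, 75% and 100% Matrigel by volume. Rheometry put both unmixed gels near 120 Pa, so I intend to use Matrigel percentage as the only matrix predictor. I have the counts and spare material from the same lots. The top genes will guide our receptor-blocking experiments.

Establish the blends' stiffness before fitting anything, or your ligand list may include responses to softness. Your 50% and 75% gels contain only 0.5 and 0.25 mg/mL collagen. Such sparse, poorly connected networks probably lose more stiffness than diluted Matrigel restores. Expect both below 120 Pa, with the 25% gel holding up, although this pattern is not established across formulations.

1. Recast all five gels in triplicate from your spare material. Set them on the rheometer for 30 minutes at 37 °C and read G′ at 1 Hz and 1% strain.

2. Examine fibril length and branching by confocal reflection.

3. Treat matrix as a categorical predictor. Make 0% versus 25% your main contrast if stiffness and branching are preserved.

4. Label changes confined to softened gels as confounded. Adding G′ as a covariate cannot cleanly separate ligands, stiffness and connectivity, because they changed together.

5. Before blocking receptors, retest candidate genes in gels with a fixed final collagen concentration. Measure those gels too, since Matrigel may stiffen them.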